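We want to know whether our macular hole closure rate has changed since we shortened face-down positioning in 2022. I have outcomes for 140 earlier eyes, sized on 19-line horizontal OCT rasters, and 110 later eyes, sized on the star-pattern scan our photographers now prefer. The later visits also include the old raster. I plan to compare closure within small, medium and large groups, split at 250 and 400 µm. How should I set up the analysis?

Most people would first stratify by the diameters in the charts. Here that would compare different sizes under the same label. Minimum linear diameter means the narrowest gap in the hole's widest meridian, which is off-horizontal about three quarters of the time. Your radial star scans can find it, whereas standard rasters read roughly 50 µm low. Your earlier medium group therefore probably contains holes you would now call large, which could flatter the new regimen.

1. Put both periods on the same scale, which matters most. Measure the later eyes on their horizontal rasters, masked to outcome, and use unadjusted horizontal values throughout the primary comparison. These also suit comparisons with trials that sized horizontally.

2. Review the star scans. Ideally, each has about 24 sections centered on the hole. Discard decentered ones.

3. Using the 1:1 µm display, find the widest meridian and measure its waist parallel to the pigment epithelium, clear of any operculum. Divide the perpendicular section's gap by this value. A ratio near one identifies a round hole, for which direction hardly matters.

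4. Subtract horizontal from radial in each later eye, average the differences, and plot them against size. Expect around 45 to 50 µm, but prefer your own estimate, since that figure has not been established across centers or devices.

5. For a secondary analysis, add your offset to the earlier readings and regroup them. Leave radial readings and demonstrably round holes unchanged. Holes within about 40 µm below either cutoff will probably move up. Individual differences scatter by roughly 60 µm, so list raw value, scan mode and probable group together.

6. Repeat some masked readings weeks later, plot differences against means, and report twice the standard deviation of the differences. This checks precision but cannot reveal a shared scan bias.

7. Compare closure between periods under both groupings, with confidence intervals. A change that appears only with the original chart values may reflect the switch in scanning.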